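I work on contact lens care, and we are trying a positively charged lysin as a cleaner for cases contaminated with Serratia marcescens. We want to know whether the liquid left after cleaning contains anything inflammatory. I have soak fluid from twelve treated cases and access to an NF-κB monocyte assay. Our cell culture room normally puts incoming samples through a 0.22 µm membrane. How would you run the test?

Use the well-mixed soak fluid itself as the primary sample. Your enzyme might tie lipopolysaccharide and other bacterial remnants into particles larger than the pores. Those would remain in a lens case yet be missing from a filtrate, so the routine preparation could give false reassurance. This concern rests on slim evidence from another species, so measure it directly for Serratia.

Qualify each fluid for the culture room on agar. Neutralize remaining enzyme, plate 100 µL and look for zero colonies after a night or more at 37°C. Any growth calls for a stronger cleaning treatment.

Next, filter a portion of each fluid and test both versions across matching dilutions, with suitable antibiotics. Include vehicle, unused cleaner and a reference agonist, and confirm that the monocytes stay alive.

Express readings as multiples of vehicle, calling the unfiltered value U and the filtered value F. Provided U is clearly above 1 and the assay is linear, (U − F) / (U − 1) estimates the proportion the membrane removed. Judge the cleaner by U.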